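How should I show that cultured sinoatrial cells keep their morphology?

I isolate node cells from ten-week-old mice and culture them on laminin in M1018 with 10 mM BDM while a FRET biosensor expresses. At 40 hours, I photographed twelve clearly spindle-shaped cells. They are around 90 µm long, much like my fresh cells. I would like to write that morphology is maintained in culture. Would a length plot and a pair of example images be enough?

No, because you chose those cells for having the shape you want to demonstrate. Across a dish, expect shortening and rounding by 40 hours in BDM, just as with no uncoupler. A handful of cells still look freshly isolated.

Use 20 µM (S)-nitro-blebbistatin to retain both length and the share of spindles. About 6.5 µM blebbistatin also retains length, but a few spindles are lost and its autofluorescence hampers FRET. Plate with the drug and 10% serum for four hours at 37°C, then move to serum-free medium with drug and vector. Wash out before functional recordings.

Findings are mixed across laboratories, so verify this by dividing each preparation among all three drugs and plain medium. Photograph random wide fields at 0 and 40 hours. Report spindle percentage (100 × elongated cells / all cells, including rounded ones), cells per field and midline length, saying whether the lengths include rounded cells. Begin with about three isolations, and use the decline and variability to set your final sample size.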